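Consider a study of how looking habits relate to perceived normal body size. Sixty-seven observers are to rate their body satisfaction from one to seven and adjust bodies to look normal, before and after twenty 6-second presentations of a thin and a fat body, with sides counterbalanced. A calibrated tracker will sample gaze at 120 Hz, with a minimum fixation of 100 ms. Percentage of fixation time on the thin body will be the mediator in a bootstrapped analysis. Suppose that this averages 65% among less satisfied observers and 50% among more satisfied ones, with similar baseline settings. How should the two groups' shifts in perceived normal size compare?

Think of what an observer's visual system receives over the two minutes of exposure. Someone spending 65% of their fixation time on the thin body gets, at most, about 78 seconds of thin and 42 seconds of fat, whereas an evenly divided observer gets about 60 of each. Adaptation pulls the perceived norm towards what has been viewed, so the first observer has a net pull towards thinness, while the second has two pulls that roughly cancel.

The body that is not being fixated remains in peripheral vision and could also cause adaptation. To erase the group difference, though, it would have to adapt the observer about as strongly as the fixated body. That is unlikely, because central, attended bodies are represented more strongly. Body size aftereffects also transfer across retinal position, and counterbalancing sides prevents a simple side preference from masquerading as a preference for thinness.

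The other question is whether observers are still adapted when you measure them. The aftereffect begins fading when exposure ends, and the bodies seen during adjustment exert their own pull. However, two minutes of exposure should leave an effect that lasts into a prompt test, and both groups undergo the same decay. This would shrink the difference without reversing it, so simply move straight into the adjustments.

I would expect your less satisfied observers to shift further towards a thinner normal, choosing a thinner body afterwards than they did at baseline. The more satisfied observers should show little net change. Their shift need not be exactly zero, since the thin and fat images may not be equally strong adaptors, but that offset would apply to both groups. The difference will probably be modest, and its direction is the one your mediation model predicts, with lower satisfaction going with more looking at the thin body and hence a larger shift towards thinness.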